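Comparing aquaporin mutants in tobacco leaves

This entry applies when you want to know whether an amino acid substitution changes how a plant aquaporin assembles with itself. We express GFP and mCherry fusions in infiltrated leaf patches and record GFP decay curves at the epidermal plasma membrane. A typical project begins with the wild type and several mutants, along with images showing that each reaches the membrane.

Infiltrate a GFP-only patch for every variant in every session. Even a correctly localized protein mutated far from its tag can have a baseline lifetime shift as large as the FRET signal, which a wild-type reference would misreport as altered assembly.

1. Pair each GFP-only patch with one expressing that variant in both colors, so that the acceptor is the only intended difference.
2. Include a non-interacting membrane partner, because crowding also causes transfer.
3. Compare GFP-only lifetimes first, using identical settings and membrane selection. The cause and frequency of baseline shifts are unknown, so you cannot predict them.
4. Verify any outlying construct and record its emission spectrum. A spectral shift means rechecking crosstalk, detection corrections and the Förster radius.
5. Calculate E = 1 − τ(both colors)/τ(GFP only) within each variant. Use amplitude-weighted lifetimes, because intensity weighting underrepresents quenched donors.
6. Compare variants at matched, low expression, since acceptor abundance affects E.
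7. Confirm differences biochemically, because a mutant with less FRET may still assemble.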